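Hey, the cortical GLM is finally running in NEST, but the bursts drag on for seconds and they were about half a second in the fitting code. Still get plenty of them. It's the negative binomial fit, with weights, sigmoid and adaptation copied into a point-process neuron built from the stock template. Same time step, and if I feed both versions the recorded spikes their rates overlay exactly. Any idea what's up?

My bet is the spike generator. NEST's stock point-process neurons draw Poisson counts, or at most one spike per step with dead time on, whereas you fitted a negative binomial. Its extra variance falls mostly inside bursts and seems to help end them: near the sigmoid's ceiling, large counts add little drive, while runs of zeros can collapse the activity. With Poisson draws, bursts can still start readily but take longer to stop. Feeding in recorded spikes bypasses the sampling, so the rates would still overlay.

The quickest test is to swap the draw in your fitting code for the template's. If the bursts stretch to seconds, you've found it.

To fix it in NEST, draw a gamma variable with shape r and scale mu/r, then a Poisson count with that mean, afresh for each neuron and step. Here mu is the expected count per step and r is the dispersion used in the fit, giving variance mu + mu²/r. Check whether your fitting package reports r or its reciprocal. Turn off any dead time or reset that wasn't in the fit. I wouldn't refit under Poisson as a shortcut, since the new couplings may barely support bursting.

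If bursts are still long, make sure counts above one reach both the outgoing spike multiplicity and the neuron's own adaptation, since incrementing it just once per step would weaken it. Then check that the recurrent connections add no delay beyond the fitted lags, which your replay may not have tested.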